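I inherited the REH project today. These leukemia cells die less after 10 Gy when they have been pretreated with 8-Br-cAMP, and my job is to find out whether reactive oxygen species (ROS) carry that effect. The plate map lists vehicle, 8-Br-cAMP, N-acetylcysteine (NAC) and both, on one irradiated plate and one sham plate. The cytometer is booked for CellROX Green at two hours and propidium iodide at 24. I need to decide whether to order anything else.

I will run the plates as drawn, with NAC. It would mislead me if the agonist were 8-CPT-cAMP or its EPAC-selective relative, because either kills these cells when mixed with NAC, even without radiation, and that imitates lost protection. My agonist is 8-Br-cAMP, which lacks that interaction, so I need no replacement scavenger. For each treatment, I will calculate killing as 1 − (irradiated viability / sham viability). If NAC lowers ROS and shrinks the agonist's benefit, I will take that as support for ROS dependence.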